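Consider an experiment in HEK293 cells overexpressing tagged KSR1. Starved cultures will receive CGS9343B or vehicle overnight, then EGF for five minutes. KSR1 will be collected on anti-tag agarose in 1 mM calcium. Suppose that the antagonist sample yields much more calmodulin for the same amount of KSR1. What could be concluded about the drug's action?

The design compares two endpoints without their starting values. A higher endpoint can mean that something was gained, or that a loss was prevented. The second possibility arises whenever the stimulus normally disassembles the complex.

In KSR1-overexpressing fibroblasts, EGF causes just such a rapid loss of calmodulin. CGS9343B prevents it without changing resting binding, and the difference outlasts lysis and precipitation. HEK293 cells may behave similarly, so concluding that the drug drives assembly would be premature.

Only greater recovery after EGF is established. To explain it, sample untreated cells at 0, 1, 5 and 10 minutes of EGF. Then cross drug and vehicle with stimulation and rest, in three independent experiments, checking receptor activation to exclude an upstream block. Equal resting binding, with a decline in vehicle alone, would show that the drug blocks release, though not that it stabilizes the complex directly.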